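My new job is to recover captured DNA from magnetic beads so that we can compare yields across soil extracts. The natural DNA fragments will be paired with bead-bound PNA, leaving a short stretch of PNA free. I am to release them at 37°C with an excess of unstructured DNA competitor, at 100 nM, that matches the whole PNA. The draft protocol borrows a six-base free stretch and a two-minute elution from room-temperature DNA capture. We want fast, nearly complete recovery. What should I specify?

My yields will mean little if much of the DNA is still on the beads when I apply the magnet. The free stretch is the competitor's toehold, and the six-base plateau belongs to all-DNA reactions at room temperature. With PNA at 37°C, at least for one set of related sequences, release keeps quickening through ten bases and only gets near 10⁵ M⁻¹s⁻¹. If strong PNA–DNA pairing and the warmth are behind that, I could well meet it on my beads too.

So I will leave ten PNA bases free. Release reaches 90% in 2.3/(kC), and here C is the competitor concentration because that is the partner in excess. At 100 nM, I get about 4 minutes for 10⁵ M⁻¹s⁻¹ and 13 for 3 × 10⁴ M⁻¹s⁻¹. Those are solution figures, so I want a bead time course.

I will try competitors pairing with six, eight and ten free bases, plus buffer alone, sampling supernatants for at least an hour and until release stops. Ten stays unless something shorter is just as quick, and I will elute every extract for comfortably longer than the measured 90% time.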